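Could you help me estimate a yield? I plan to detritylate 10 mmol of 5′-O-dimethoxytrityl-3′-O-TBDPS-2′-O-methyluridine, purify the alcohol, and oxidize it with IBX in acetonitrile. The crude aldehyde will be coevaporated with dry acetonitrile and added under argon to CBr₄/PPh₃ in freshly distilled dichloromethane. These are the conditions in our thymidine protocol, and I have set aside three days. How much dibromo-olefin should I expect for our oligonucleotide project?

Most people would worry about water spoiling the olefination, but your coevaporation and dry solvent take care of that.

I am more concerned that your forecast comes from a relative with a differently shaped ring. A group that can safely be left uncovered in one compound may, in another, sit beside the very centre you are about to activate. The molecule can then consume itself, however good your technique is.

Your 2′-methoxy group favours the C3′-endo pucker, and the suggestion is that this lets the uracil react with the 5′-aldehyde. Nobody has established that mechanism, but the practical result is clear. Expect extremely little olefin, with most of your 10 mmol becoming polar material that heat and extra time won't convert. I can't give you a reliable percentage.

Unlike thymidine, this nucleoside needs its N3 benzoylated, and the time to do it is while the trityl is still on. Stir it with 15 mmol of benzoyl chloride and 18 mmol of diisopropylethylamine in pyridine for 3–4 hours at room temperature. Then work up, detritylate and continue as planned. Oxidation and olefination should now give about 50–55%, or roughly 3.5 mmol once the two earlier steps are counted. Keep the benzoyl in place through your oligonucleotide synthesis, since the final ammonia treatment removes it.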